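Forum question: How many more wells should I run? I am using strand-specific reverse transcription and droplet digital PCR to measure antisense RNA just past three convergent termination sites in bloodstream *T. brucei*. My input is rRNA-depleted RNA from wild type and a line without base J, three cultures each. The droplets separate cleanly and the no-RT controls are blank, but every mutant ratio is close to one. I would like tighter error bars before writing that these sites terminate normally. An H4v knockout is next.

Best answer: Change the input before adding wells. Depleted RNA carries roughly 10 to 100 times more baseline antisense than poly(A)-selected RNA, and your primers count that background too. If a fraction f of the target rises k-fold, the total changes by 1 + f(k − 1). A sixfold rise in 1% of the molecules thus reads as 1.05-fold, however many droplets you count.

Split the total RNA from each culture, select one half on oligo(dT), and deplete the other. Run your strand-specific assays on both, adding amplicons deep inside the transcription units. Normalize to stable sense transcripts, since an antisense reference could cancel a real increase. Then divide mutant by wild type within each fraction.

J loss should show near termination sites in the poly(A) fraction. Keep the depleted fraction for your H4v knockout, whose broad rise of up to about twofold barely shows after poly(A) selection.

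These rough sizes come from limited sequencing evidence, so compare your two wild-type fractions to see how much background your own amplicons detect.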